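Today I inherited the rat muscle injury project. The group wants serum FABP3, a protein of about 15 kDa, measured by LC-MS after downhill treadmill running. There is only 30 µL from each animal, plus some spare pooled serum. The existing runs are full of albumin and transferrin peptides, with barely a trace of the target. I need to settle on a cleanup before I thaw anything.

Most people would reach for buffered urea and a cautious 50% acetonitrile. But that leaves albumin behind, and with salt present, raising the solvent risks precipitating FABP3 as well. I need water as my diluent to keep their precipitation ranges apart. Acetonitrile will loosen protein folds without urea. So I will mix 30 µL of serum, 30 µL of water and 90 µL of acetonitrile, making 60%, then sonicate, spin and save the supernatant. I cannot assume rat FABP3 stays soluble, so I will first blot both fractions from the pool.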